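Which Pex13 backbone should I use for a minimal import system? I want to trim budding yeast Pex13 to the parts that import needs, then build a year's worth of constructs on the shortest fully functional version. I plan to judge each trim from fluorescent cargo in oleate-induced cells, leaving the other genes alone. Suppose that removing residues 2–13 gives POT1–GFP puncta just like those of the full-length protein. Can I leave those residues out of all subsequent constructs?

Keep them. Those residues include the KPWE motif, and their removal causes a PTS2 import defect that native Pex7 abundance conceals. At about one tenth of normal Pex7, the deletion strain is strongly impaired while full-length Pex13 still supports import. Every construct on that backbone would inherit the deletion, and you could blame its effects on later trims.

Qualify your backbones this way.

1. In both the full-length and trimmed strains, insert a tetracycline-responsive riboswitch immediately upstream of the PEX7 start codon. Give Pex7 one C-terminal FLAG tag.

2. Induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40. Include 250 µM tetracycline for the low-Pex7 cultures, and grow native-level cultures alongside.

3. Image both strains at both levels, using POT1–GFP for PTS2 import and RFP–FOX2 for PTS1 import. The low-Pex7 comparison is the one that decides whether a normal-looking trim passes.

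4. Blot those very cultures for FLAG. Both strains need a similar, roughly tenfold drop, or you are comparing carrier doses.

5. Look for carrier accumulation at native expression. Clear lysates at 2,000g, pellet membranes at 20,000g, solubilize, immunoprecipitate Pex7–FLAG and compare pellet with total. The ∆2–13 enrichment vanishes without Pex18 and Pex21 but largely persists without Pex5 and Pex9, so include both double knockouts. Poor return from the matrix is the likely cause, although placing Pex7 there would take protease protection.

Masking has not been established for your other trims, so begin them at the same reduction and make it milder if the full-length control fails. Reject any trim that selectively loses PTS2 import at matched low Pex7, and build on the shortest version that passes with residues 2–13 intact.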